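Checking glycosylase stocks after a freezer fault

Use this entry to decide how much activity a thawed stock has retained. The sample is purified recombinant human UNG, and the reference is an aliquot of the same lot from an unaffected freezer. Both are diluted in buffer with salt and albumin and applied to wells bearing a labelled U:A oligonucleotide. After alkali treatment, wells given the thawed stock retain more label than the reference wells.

1. Use the usual buffer. Competitor DNA is needed when crude extract brings proteins that can cover immobilized substrate. These stocks are purified, so those proteins are absent.
2. Fit the reference dilutions to y = A·exp(−Bx) + C, because retained signal y falls exponentially with activity x.
3. Convert the thawed stock's readings using x = −ln[(y − C)/A]/B. Skip readings near the plateau, where small errors are magnified.
4. Correct for dilution and relabel the stock with its measured activity, since the reduced cleavage reflects a real loss.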